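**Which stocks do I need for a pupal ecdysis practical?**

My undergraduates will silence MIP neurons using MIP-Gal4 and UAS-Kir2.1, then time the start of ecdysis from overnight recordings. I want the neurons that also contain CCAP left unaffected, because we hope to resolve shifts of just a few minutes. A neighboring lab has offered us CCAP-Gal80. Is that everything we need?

Matching Gal80 to the marker is the usual choice, but the name doesn't guarantee enough repressor. With CCAP-Gal80, some MIP-Gal4 activity survives in abdominal neuromeres 1–4, precisely where ecdysis is initiated. Pupae still ecdyse, so you could easily miss it.

Ask for Pburs-Gal80 or Burs-Gal80. Those neurons co-express bursicon, and both lines shut the driver down there, though neither should cover neuromeres 8–9. That advice reflects qualitative staining in larvae, so have students drive mCD8-GFP with your combination and check that the crucial CCAP-stained cells lack GFP at pupal ecdysis.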